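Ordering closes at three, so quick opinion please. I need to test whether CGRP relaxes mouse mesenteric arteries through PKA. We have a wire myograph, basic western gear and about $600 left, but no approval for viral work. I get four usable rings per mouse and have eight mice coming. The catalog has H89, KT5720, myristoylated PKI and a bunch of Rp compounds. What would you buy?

Buy Rp-8-CPT-cAMPS, plus myristoylated PKI if the budget stretches, since they inhibit PKA by different mechanisms. Start around 100 µM and 10 µM respectively, with 30 minutes' preincubation. Check pack sizes first: eight 5 mL baths need about 2 mg of the Rp compound.

Skip H89, which inhibits ROCK and can reduce preconstriction, and KT5720, which is also poorly selective.

For each mouse, run one full CGRP curve per ring with vehicle, Rp or PKI, at matched preconstriction, and keep the fourth ring as a time control. Compare EC50s as well as maxima, since Rp is competitive and may only shift the curve.

Borrow or add isoproterenol to check that the inhibitors blunt a known cAMP response, or a negative result will be hard to interpret. If possible, blot spare treated arteries for phospho-VASP to confirm entry, especially of PKI. Weaker bands with intact relaxation don't exclude PKA, because relaxation may need little of it.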